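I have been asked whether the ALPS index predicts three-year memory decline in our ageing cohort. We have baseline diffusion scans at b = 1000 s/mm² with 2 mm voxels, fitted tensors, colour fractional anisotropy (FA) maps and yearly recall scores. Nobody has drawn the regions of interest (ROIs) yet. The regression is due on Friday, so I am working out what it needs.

Each tensor arises from all the fibres in a voxel, but its colour shows only the dominant direction. A left–right minority raises Dxx while colour and FA look normal. Since ALPS = (Dxx,proj + Dxx,assoc)/(Dyy,proj + Dzz,assoc), those crossings would inflate my predictor, and I could mistake fibre architecture for perivascular function.

So placement comes first. I will divide the middle eigenvalue by the smallest and black out the colour map wherever λ2/λ3 exceeds 1.8. That cutoff is empirical, so before fixing it I will check that it darkens known crossings and spares coherent tracts.

Blinded to participant details, I will place 2 × 2 voxel ROIs in the blue projection and green association bands beside both lateral ventricle bodies, avoiding black voxels and lesions.

I will also place ROIs independently on the ordinary map and report both regressions. If masking weakens the slope, architecture may explain part of it. I cannot be certain, because the mask lowers ALPS partly by construction and may remove real signal. Neither index is a validated glymphatic measure.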